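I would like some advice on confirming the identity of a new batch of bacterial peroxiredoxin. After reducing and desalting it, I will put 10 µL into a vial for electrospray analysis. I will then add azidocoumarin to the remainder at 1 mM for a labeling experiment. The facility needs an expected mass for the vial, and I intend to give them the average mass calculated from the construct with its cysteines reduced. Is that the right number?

Yes, that is the right number. Extra masses become a concern once reduced bacterial peroxiredoxin meets millimolar azidocoumarin, which within an hour gives an adduct assigned as reagent addition minus N₂ and a species 32 Da lighter than the parent. Your aliquot comes out before the dye goes in, so the protein in that vial never meets the azide, and neither product needs a place in this search. Send the facility your calculated mass, and accept the batch if the main peak matches within the instrument's normal tolerance.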